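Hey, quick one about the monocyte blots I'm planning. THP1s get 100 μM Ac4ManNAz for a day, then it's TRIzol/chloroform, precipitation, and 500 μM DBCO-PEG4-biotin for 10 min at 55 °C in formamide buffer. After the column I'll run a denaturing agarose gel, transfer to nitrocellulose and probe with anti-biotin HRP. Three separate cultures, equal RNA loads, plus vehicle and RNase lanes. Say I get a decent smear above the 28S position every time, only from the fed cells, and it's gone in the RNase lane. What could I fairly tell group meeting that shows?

The vehicle lane rules out DBCO simply sticking to your RNA, and the RNase lane shows that the signal depends on RNA, assuming both went through the same cleanup. I did wonder whether the sugar could attach to RNA without enzymes, since peracetylated sugars can do that to proteins. But that chemistry needs cysteine thiols, and RNA has very little comparable to offer. Azides are essentially inert towards it, and TRIzol and precipitation remove nearly all the free sugar before the heated click step. Direct reaction is an unlikely source of your smear.

Don't read its position as transcript length, because glycans can make small RNAs run very slowly.

You can fairly tell group meeting that THP1 cells reproducibly incorporate a sialic acid precursor into slow-migrating, RNase-sensitive material in the RNA fraction, which is the expected pattern for sialylated glycoRNA. Show the total RNA stain beside the blot and call it evidence consistent with glycoRNA, with the carrier molecules and their linkage still to be identified.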